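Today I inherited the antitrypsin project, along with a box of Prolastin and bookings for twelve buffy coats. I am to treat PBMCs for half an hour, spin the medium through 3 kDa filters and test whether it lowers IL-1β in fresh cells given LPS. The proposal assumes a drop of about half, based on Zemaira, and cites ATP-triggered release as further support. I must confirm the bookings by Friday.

Normally I would trim the expected effect for a new brand and add donors, but that assumes both brands supply the active form. Here activity tracks free Cys232. Zemaira goes through a reducing step and has that thiol in abundance, while Prolastin is thiol-poor. My honest forecast for this box is no detectable drop, which extra buffy coats will not fix. The ATP argument points the wrong way, because that assay favors oxidized antitrypsin.

My first job is therefore a fluorimetric thiol assay on buffer-exchanged Prolastin and a known active Zemaira lot. At 4 mg/ml, I divide the blank-corrected micromolar reading by 77 to get thiols per molecule.

Next I will make serum-free filtrates with both and compare secreted IL-1β within donors after six hours with 1 µg/ml LPS. I need untreated-cell, oxidized-protein and cell-free controls too. Few donors underlie this expectation, so the pilot matters. If our lot is inactive, it becomes the comparator, and I will book donors using pilot values from thiol-rich material.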